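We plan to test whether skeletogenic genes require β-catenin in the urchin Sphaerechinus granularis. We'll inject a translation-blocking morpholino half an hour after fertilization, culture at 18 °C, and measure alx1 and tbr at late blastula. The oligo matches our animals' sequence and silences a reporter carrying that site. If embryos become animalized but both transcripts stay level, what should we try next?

People will suggest redesigning the oligo, but your sequence match and reporter already show that it recognizes its target. Look instead at how much activity escapes the treatment. If a response is fully switched on by a small input, removing the rest achieves nothing visible. Insect survival assays can miss a mildly impaired bacterium in this way, probably because what remains is still enough to kill.

Your embryos get half an hour to make protein that the morpholino cannot touch. If that satisfies the micromeres, you could report an evolutionary difference that doesn't exist.

In Paracentrotus lividus, about 20 minutes of translation gives roughly control skeletogenic qPCR levels despite animalization, whereas blocking before fertilization abolishes expression. For your species this is only a suspicion, so test it by injecting unfertilized eggs alongside siblings injected at half an hour. Include uninjected controls, and measure foxA and gcm to check the later block. If alx1 and tbr disappear only after egg injection, they need β-catenin, and brief production is enough.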